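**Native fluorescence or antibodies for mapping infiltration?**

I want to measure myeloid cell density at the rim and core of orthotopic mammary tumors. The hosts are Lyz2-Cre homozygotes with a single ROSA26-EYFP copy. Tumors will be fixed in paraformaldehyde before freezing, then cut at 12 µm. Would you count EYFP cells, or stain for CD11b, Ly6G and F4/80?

**Accepted answer**

Soluble EYFP leaking from frozen sections is the usual fear, but fixing first takes care of that.

I'd question treating the visible cells as a full census. Labels seldom cover every cell type everywhere, and whatever they miss looks absent. Human neurons grafted into mouse brain can switch off their reporter, so recording only glowing cells possibly understates the graft's maturity.

In your sections, a patch of dark neutrophils would pass for a region that excludes myeloid cells.

Go with antibodies. For unknown reasons, Lyz2-Cre labeling can be far lower in tumors than in healthy blood, even in homozygotes: around one neutrophil in five and one macrophage in two. Not every lab finds this, so test it. Outline antibody-positive cells with EYFP hidden, then score EYFP in each region, setting the threshold on tumors from Cre-negative hosts.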